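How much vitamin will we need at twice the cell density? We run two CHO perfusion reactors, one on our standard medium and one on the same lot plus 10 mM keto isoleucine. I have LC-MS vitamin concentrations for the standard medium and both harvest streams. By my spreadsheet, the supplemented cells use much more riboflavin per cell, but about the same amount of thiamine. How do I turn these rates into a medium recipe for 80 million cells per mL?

Best answer: Measure riboflavin in the supplemented feed before scaling anything. Your spreadsheet assumes that it matches the standard medium, but 10 mM keto isoleucine can remove over half before cells see it. Doubling that apparent demand would treat a loss in the bottle as though it grew with cell number. Normal thiamine is no reassurance, because it can form adducts without being noticeably depleted.

Assay both finished feeds with a labeled internal standard, fresh and after your longest hold. Incubate cell-free portions under reactor conditions too.

Recalculate each steady-state rate as q = [D × (Cin − Cout) − L]/Xv. Here D is perfusion rate, Cin and Cout are that reactor's measured inlet and outlet concentrations, L is chemical loss per vessel volume per day, and Xv is viable density.

If q holds at the new density, the inlet must deliver your target Cout + (q × Xv + L)/D. Confirm that concentration at the feed line. Topping up is an untested remedy, and the size of the loss is too uncertain for a fixed correction.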